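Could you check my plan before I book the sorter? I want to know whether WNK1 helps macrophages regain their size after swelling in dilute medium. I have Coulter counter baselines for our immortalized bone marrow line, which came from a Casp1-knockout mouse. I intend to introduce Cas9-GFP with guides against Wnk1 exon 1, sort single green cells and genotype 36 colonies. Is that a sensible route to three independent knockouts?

Go ahead and book the sorter. Wnk1 nulls tend to disappear during cloning when immortalized macrophages have a complete NLRP3 inflammasome, probably because excess ion loss triggers pyroptosis. Your cells lack caspase-1, so that route is already closed and you need neither a different parent nor inducible deletion. At a rough planning rate of one null in five, 36 colonies should give about seven, though editing efficiency will affect the yield. Confirm each by sequence and immunoblot, then measure swelling and recovery beside control clones from the same line.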